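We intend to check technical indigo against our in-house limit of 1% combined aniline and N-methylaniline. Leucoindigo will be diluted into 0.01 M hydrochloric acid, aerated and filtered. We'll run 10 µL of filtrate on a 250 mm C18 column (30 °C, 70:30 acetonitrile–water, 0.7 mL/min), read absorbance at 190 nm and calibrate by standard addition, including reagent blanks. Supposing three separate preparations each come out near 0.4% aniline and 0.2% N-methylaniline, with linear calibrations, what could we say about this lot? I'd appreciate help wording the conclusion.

The measured total is 0.6%, so the consequential error would be passing a lot that really exceeds 1%. Working backwards, that requires overall recovery below 60%, through a loss that blanks, linear calibrations and agreeing preparations cannot reveal.

The candidate step is transfer of the amines from pigment to filtrate, since a dissolved spike cannot mimic amine enclosed in a crystal. However, reduction to soluble leucoindigo dismantles the crystals and releases their contents. At about pH 2, both amines, with pKa values near 4.6 and 4.85, are more than 99% protonated. They are then water-soluble, essentially involatile during aeration, resistant to air oxidation and poorly suited to inclusion in the new precipitate. Losing 40% is unlikely, provided the leuco solution is fully dissolved and the diluted mixture remains acidic. Visual inspection and a pH reading cover both points.

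Co-elution also deserves consideration, because 190 nm is unselective and standard addition does not remove an overlapping peak. Indigo itself is filtered off, salts should elute near the solvent front, and reagent contributions appear in the blanks. A soluble impurity from the pigment could still overlap, but it would add apparent amine. The true content would then be lower, leaving the pass intact. This would matter more for a narrowly failing lot.

The results would therefore support acceptance, and the conclusion could read: "Three independent preparations of this lot, analysed by HPLC with UV detection and standard-addition calibration, contained approximately 0.4% aniline and 0.2% N-methylaniline by mass relative to indigo. The combined content of approximately 0.6% is below the in-house limit of 1%, and the lot meets this specification." The observed standard deviations and the mass basis, dry or as received, should be added.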